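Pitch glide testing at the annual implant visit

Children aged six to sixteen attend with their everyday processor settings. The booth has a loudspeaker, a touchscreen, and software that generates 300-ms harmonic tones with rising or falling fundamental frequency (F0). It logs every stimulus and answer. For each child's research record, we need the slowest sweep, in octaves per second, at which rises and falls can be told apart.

1. Use three-sound odd-one-out trials. Asking "up or down?" about one sound invites answers based on height, even with roved F0, and steep falls get reported as "up".
2. Pick each trial's base from 100–150 Hz. Run every sweep between base and base × 2^(0.3 × rate), because matching ranges largely removes that bias.
3. Play a random-direction reference, then its copy and reversal, shuffled, with 300-ms gaps. Ask which changed. Limit level roving to ±3 dB so loudness does not draw responses.
4. Require 80% of 20 practice trials at 11 octaves/s. After several failed blocks, try 21, then stop, since steeper sweeps largely outrun temporal pitch.
5. Mix doubling rates from 0.17 to 11, ten trials per rate and direction. Rebracket individually, because the typical threshold of about 2.5 is only a loosely established guide.
6. Fit trial-weighted Weibull functions of log rate per direction. Use Gaussian priors of 50 ± 10% (floor) and 0 ± 30% (lapses), since children plateau early.
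7. Record where the inverse-normal transforms of both fitted proportions sum to d′ = 0.77, or record "unmeasurable". Higher criteria approach the plateau.
8. Inspect each direction separately. Opposite trends across base F0, or deteriorating steep falls, signal remaining height bias.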